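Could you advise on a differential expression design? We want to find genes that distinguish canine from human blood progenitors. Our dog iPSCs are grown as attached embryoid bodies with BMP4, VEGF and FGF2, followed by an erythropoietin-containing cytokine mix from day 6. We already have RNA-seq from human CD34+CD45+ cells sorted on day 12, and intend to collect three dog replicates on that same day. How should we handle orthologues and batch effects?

Change the dog collection day first, because no model can correct for sequencing the wrong cells. Under these conditions, canine CD34+CD45+ cells are most evident on days 6–7, around the cytokine switch, and may disappear by day 9. A day 12 sort could be nearly empty. Substituting bulk floating cells would make erythroid maturation look like a species difference.

1. Stain floating and adherent fractions separately each day from day 5 to day 9, counting plating as day 0. This check matters because the timing comes from one protocol and apparently one line.
2. Multiply viable cells per well by the double-positive fraction, and choose the day with the highest yield. Provisionally book day 7.
3. Sort live, single, double-positive cells, adding wells if RNA is limiting.
4. Score methylcellulose colonies from both species after 14 days, and pair samples by stage and potential. The dog cells appear mainly primitive, which your human cells may not be.

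Then compare one-to-one orthologues, stating that species remains confounded with any protocol or batch differences.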